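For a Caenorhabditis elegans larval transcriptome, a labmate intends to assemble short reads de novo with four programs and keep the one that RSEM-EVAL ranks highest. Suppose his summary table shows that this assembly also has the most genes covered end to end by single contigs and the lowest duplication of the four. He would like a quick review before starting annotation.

His choice is sound. Trouble arises when completeness and leanness pull apart: in model animals, RSEM-EVAL backs complete assemblies despite heavy duplication and TransRate backs lean ones despite fragmentation, producing almost inverse rankings on average. Because labs' findings differ, the thing to check is one's own candidates, and his table does that. The same assembly has the most full-length genes and the least duplication, leaving no trade-off to settle. TransRate belongs in his report but would not overturn those measurements. He should keep this assembly and start annotating.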